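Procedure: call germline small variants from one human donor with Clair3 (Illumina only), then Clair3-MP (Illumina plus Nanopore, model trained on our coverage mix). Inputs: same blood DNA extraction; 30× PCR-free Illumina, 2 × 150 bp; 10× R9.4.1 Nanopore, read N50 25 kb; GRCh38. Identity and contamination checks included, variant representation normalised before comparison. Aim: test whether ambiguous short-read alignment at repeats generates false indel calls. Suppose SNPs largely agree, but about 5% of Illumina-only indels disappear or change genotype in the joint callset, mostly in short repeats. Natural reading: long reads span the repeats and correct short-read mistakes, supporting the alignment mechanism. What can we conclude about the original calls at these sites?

I have two callsets that disagree, and I need to know whether anything tells me which is right. The shared extraction and identity checks dispose of sample differences, and normalisation handles the same indel being written two ways. Assuming roughly half a million indels or more, 5% means tens of thousands of sites, so I should look for something systematic.

Would the short reads be ambiguously placed there? A 150 bp read crosses a 10–30 bp repeat with plenty of flank. For a 20 bp repeat with 20 bp anchors on each side, I expect about 30 × 90/150, or 18, spanning reads. Unless the flanks are themselves repetitive, Illumina already spans these sites, and PCR-free preparation limits stutter. The 25 kb reads add little placement information.

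What do they add instead? At 10× I get about five Nanopore reads per haplotype, and a given haplotype has two or fewer about 12% of the time. R9.4.1 also measures homopolymer and short tandem repeat lengths poorly, with systematic errors that don't simply average away. So I am adding thin, biased evidence exactly where the calls change, and it could be overturning correct ones, although labs differ on whether they find a net loss of accuracy from joint calling.

Training on this coverage mix should teach the model to discount that evidence, but it doesn't guarantee correctness in the discordant subset. The model itself also differs between runs, which could shift borderline calls. SNP agreement doesn't help, since Nanopore handles substitutions much better. I would expect this same pattern whether the joint caller was fixing errors or introducing them.

I can therefore conclude only that these calls are sensitive to the data and model used. They have not been shown to be false, and the alignment mechanism remains unsupported. I'd label them unresolved and genotype a random subset, alongside some concordant sites, by an independent method accurate at these repeat lengths. Only where the original call proves wrong would I examine the Illumina reads for ambiguous alignment as the cause.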